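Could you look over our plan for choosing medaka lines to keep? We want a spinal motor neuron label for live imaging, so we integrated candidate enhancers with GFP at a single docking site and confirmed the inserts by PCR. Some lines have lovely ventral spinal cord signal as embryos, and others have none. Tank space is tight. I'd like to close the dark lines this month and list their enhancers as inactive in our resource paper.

Keep those tanks until you know that the dark embryos have motor neurons. A line that lacks them, or specifies them differently, can be dark while carrying a good enhancer. PCR and the docking site tell you about the DNA, and your bright lines only vouch for their own cells. Screening more embryos for GFP leaves the same gap.

First, fix about ten stage-matched embryos per line, including a bright line. Co-stain for GFP and endogenous Islet1/2 with well-separated fluorophores, confirming on the bright line that your antibody works in medaka. You can skip this if the fish already carry an independent label confirming motor neuron presence and identity.

Second, image the full depth of the ventral cord at matched axial levels. Islet also marks sensory neurons, so go by position. Score both channels in every embryo against the control's intensity and cell numbers.

Third, make the call. GFP in Islet-positive motor neurons shows activity. A normal Islet pattern without GFP supports inactivity at that stage. Absence of both is inconclusive, and that enhancer must stay off your inactive list.

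Fourth, pursue any double negatives. Labelled sensory neurons in the same embryo argue against a technical problem, while no Islet anywhere means you should stain again. Useful next checks are another motor neuron marker, a nuclear stain, motor nerve anatomy and a separate founder. You may have a harmful phenotype, although missing Islet does not demonstrate that neurons died or that the construct is to blame.

Fifth, publish the three groups separately, and keep every tested line in the denominator of your success rate so that you don't overstate it.

Finally, give embryo counts and say exactly what you saw: "Islet-positive motor neurons lacked detectable GFP," or "Both signals were absent ventrally, so motor neurons may be missing and activity is unresolved." For any line closed without staining, state that GFP was undetected and motor neuron presence was never examined.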